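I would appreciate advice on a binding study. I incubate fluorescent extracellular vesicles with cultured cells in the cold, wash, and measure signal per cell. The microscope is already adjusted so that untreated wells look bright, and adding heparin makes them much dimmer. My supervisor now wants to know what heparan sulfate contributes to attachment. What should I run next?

Most people would digest the heparan sulfate, keep the existing microscope settings, and look for dimming. That can hide the answer. Heparin is an imperfect stand-in, and native heparan sulfate can impede the very vesicles that heparin blocks. In fibroblasts, removal from either surface can give two to three times the binding, enough to saturate your images.

Begin by resetting gain on a digested pilot well so that readings stay linear from a tenth of control to five times control. Use heparinases I and III on cells and vesicles in separate arms, each with mock and chondroitinase controls. Verify removal, repurify the vesicles, and equalize their counts. Confirm that a ligand known to need heparan sulfate loses binding.

After an hour of binding at 4°C, measure fluorescence per nucleus. Report exp(mean(ln(treated/mock))) over independent pairs and t-test the log ratios against zero. A rise points to a barrier, and a fall points to an attachment role. Published results are mixed, so test every pairing of vesicle source and recipient yourself.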